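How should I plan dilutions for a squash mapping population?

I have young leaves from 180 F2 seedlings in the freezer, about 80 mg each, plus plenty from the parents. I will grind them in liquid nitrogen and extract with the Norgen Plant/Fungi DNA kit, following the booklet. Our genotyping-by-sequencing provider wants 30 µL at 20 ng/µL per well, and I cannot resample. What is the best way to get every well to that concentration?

Best answer: Before planning dilutions, replace the booklet's 65°C lysis with ten minutes at room temperature. With young squash leaves in this CTAB-based kit, heating can cost you around two thirds of the DNA you could have recovered, and dilution cannot rescue a weak eluate. Heat may dissolve mucilage and other polysaccharides that hinder binding to silica, although that explanation is unproven.

1. Grind each frozen sample, at most 100 mg, to a fine powder.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds.
3. Leave at about 25°C for 10 minutes, inverting two or three times. A chilly bench can precipitate the CTAB.
4. Mix in 100 µL Binding Buffer I and put on ice for 5 minutes.
5. Spin through the filter column for 2 minutes at 20,000 × g, then follow the booklet to the end.

The evidence comes from a single laboratory, so rehearse on parental tissue. Divide about ten powders into equal masses and lyse one half of each at either temperature. Measure by fluorometry, calculate the gain as exp(mean(ln(unheated yield / heated yield))), and apply a Wilcoxon signed-rank test. Look for A260/A230 near 2.0–2.2 and an intact high-molecular-weight band.

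For the plates, allow for eluates roughly three times as strong as heated ones, but dilute each from its own reading. Each well needs 600 ng, so at a concentration of C ng/µL, take 600/C µL and make it up to 30 µL. Anything below 20 ng/µL needs concentrating.

Unheated squash DNA is suitable for genotyping-by-sequencing. If you later move to a grass or an SDS-based kit, start from 65°C again.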